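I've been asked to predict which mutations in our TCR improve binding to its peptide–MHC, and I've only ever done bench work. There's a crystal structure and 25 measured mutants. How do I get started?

Start by testing whether an existing tool can rank your 25 measured mutants, then use it to shortlist new ones. I'd choose FoldX, which is free for academics, runs on a laptop and needs little scripting.

- Convert your measurements to ΔΔG = 0.593 × ln(mutant Kd / parent Kd), in kcal/mol at 25 °C. Negative means tighter. Keep nonbinders as a separate category.
- Open the structure in PyMOL or ChimeraX. Keep one complete complex, check for missing interface residues and match the numbering to your mutant list, since TCR numbering schemes differ.
- Run RepairPDB, then BuildModel with five runs per mutant. Use AnalyseComplex with both TCR chains as one group and the peptide and MHC as the other. Subtract the matched wild type interaction energy from each mutant's and average.
- Plot predicted against measured values. A correlation around 0.4 to 0.6 is respectable, though 25 points give only a rough estimate. Check whether known improvers rank highly, because predicting damage is much easier than predicting gains.
- If that looks useful, scan CDR positions within about 5 Å of the peptide or MHC. Skip cysteines, discard changes that destabilize the TCR by more than about 1 kcal/mol and inspect the best by eye.

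Order about 20 single mutants across several positions, measure them alongside the parent and combine the winners. A few real improvements would be a good result.

If FoldX ranks your data poorly, try Rosetta flex ddG, which allows backbone movement but is easier with a cluster and a computational colleague. A score's accuracy also depends on how the models were built, so before dropping FoldX, average its scores over 10 to 20 Rosetta models of the parent and each mutant. That may not help for a TCR, so check against your 25 measurements. The mCSM-PPI2 web server offers a quick second opinion without installation. If nothing predicts well, or you need a hundredfold gain, yeast or phage display is the better route.

Favor peptide contacts and test winners against the same MHC carrying unrelated and similar self peptides. Tighter TCRs can lose specificity, which is a serious safety issue for therapeutic use.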